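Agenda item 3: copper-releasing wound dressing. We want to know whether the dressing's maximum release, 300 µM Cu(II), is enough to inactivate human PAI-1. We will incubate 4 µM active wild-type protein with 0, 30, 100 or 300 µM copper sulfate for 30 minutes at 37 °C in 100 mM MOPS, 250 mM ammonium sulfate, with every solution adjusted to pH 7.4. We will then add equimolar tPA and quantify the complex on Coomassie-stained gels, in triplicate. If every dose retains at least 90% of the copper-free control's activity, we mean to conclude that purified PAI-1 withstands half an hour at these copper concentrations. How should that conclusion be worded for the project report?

Your readout suits the protein. Only active PAI-1 forms an SDS-stable complex with tPA, so latent, cleaved or otherwise damaged inhibitor will show up as lost complex, and 4 µM is ample for Coomassie. Equimolar tPA is enough to register a loss. Wild-type PAI-1 decays spontaneously with a half-life of an hour or two at 37 °C, but your matched control accounts for that. Any copper inhibition of tPA would reduce complex, so it would hardly explain a reassuring result.

An added-metal series also relies on the metal remaining available to the protein. Adjusting every solution removes acidification by copper sulfate as a concern, MOPS binds copper only weakly, and 4 µM protein cannot deplete the top dose. The ammonium sulfate is different. It supplies 500 mM ammonium, and with a pKa near 9, roughly 10 to 15 mM is present as ammonia at your pH and temperature. Ammonia is a good Cu(II) ligand and is in large excess even over 300 µM copper.

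The cumulative formation constants for the three- and four-ammonia complexes are around 10^10.5 and 10^12.6. At that ammonia concentration, they leave only about one part in 100,000 uncomplexed, putting free Cu(II) in the nanomolar range at your highest dose. The solution could look perfectly clear while exposing the protein to very little free metal. A tight site on PAI-1 might still compete successfully, but a null result cannot distinguish a resistant protein from one protected by its buffer. Wound fluid binds copper too, but through different ligands, so this buffer cannot stand in for it.

If the criterion is met, write: "Purified PAI-1 retained at least 90% of control activity after 30 minutes at 37 °C with up to 300 µM total copper in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Ammonia complexation is expected to lower free Cu(II) greatly, so this does not establish resistance to the dressing's copper release." I am confident about the complexation, while protection of the protein remains a risk.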